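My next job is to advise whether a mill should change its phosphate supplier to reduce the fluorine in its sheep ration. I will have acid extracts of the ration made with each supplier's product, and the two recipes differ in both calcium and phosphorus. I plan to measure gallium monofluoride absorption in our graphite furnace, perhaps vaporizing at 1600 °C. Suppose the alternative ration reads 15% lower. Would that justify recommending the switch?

A gallium monofluoride reading depends on the minerals present as well as the fluorine, and more so at 1600 °C than at 1300 °C. For simple solutions holding 0.1 mg/L fluoride, I should expect 200 mg/L calcium to cost about a fifth of the recovery at the hotter setting and almost nothing at the cooler one. Phosphate at 400 mg/L phosphorus adds about half when hot, against a fifth when cooler.

Those errors are bigger than the gap I would be judging. They may not carry over to mixed extracts, so I can't use them as correction factors, but I could plainly mistake a difference in minerals for a cleaner supplier. Nor would I gain any signal, which is greatest near 1200 °C. So I will vaporize at about 1300 °C.

First I'll dilute replicate extracts of each ration toward 0.1 mg/L fluoride. I'll heat gallium and palladium–zirconium modifier to 1100 °C on a zirconium-coated platform and let it cool. The sample goes in with further gallium and sodium acetate, followed by pyrolysis at 500 °C and the reading.

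The lower temperature won't remove every sensitivity change, so each extract gets its own standard additions. The intercept of the blank-corrected line divided by its slope gives the diluted concentration. Multiplying by the dilution factor and extract volume, then dividing by sample mass, gives the content of the ration.

I also need to view both spectra near 211.248 nm. Some phosphate bias persists at 1300 °C, additions cannot undo an overlap, and diluting leaves the ratio of phosphate to fluoride where it was.

Only then will I compare the rations. If the alternative is still lower by more than the measurement uncertainty, with no phosphate structure under either line, I will recommend the switch on those 1300 °C results.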